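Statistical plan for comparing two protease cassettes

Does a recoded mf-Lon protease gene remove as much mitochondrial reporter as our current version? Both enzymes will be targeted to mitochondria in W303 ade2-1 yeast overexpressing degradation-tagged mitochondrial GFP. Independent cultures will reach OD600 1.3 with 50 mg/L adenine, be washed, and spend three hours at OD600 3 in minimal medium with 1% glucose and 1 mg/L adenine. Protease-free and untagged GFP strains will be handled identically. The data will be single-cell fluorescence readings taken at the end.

Most analysts would begin by comparing each strain's median fluorescence with that of the protease-free control, and that is the right analysis here. It misleads when W303 ade2-1 cells are collected with adenine still plentiful, since even functional mf-Lon then produces no visible loss of this reporter. Our cells will have spent three hours at 1 mg/L, which is long enough for a working cassette to lower the signal.

We will gate single cells, subtract autofluorescence and calculate, for each culture:

Fraction lost = 1 − (median with protease ÷ median without protease).

Both medians will come from tagged strains in the same harvest. The untagged strain will be reported separately as a specificity control, and its usual brightening in this medium will not enter the calculation. Independent cultures will be the replicates.

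We will report the difference between cassettes with a confidence interval. A clearly smaller loss with the recoded gene will be read as poorer depletion at three hours, in which case we will keep the current cassette.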